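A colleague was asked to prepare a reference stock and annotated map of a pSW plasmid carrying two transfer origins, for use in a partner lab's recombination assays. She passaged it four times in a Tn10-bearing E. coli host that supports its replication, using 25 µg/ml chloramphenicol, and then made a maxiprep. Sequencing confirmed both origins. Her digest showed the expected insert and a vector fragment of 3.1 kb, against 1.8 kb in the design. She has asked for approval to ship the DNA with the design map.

The shipment should wait, because the tube and the map appear to describe different plasmids. Checking the origins was sensible, but it could not detect a change in the backbone, which is 1.3 kb too large.

The likely source is IS10 from the host's Tn10. Paired transfer origins can make these vectors susceptible, and 25 µg/ml is enough to select copies with IS10 just upstream of cat, probably through improved resistance. The partner lab would then be running recombination assays with an unrecorded mobile element in its substrate.

She should remake the stock from an unaffected clone, with about 10 µg/ml chloramphenicol at every stage from transformation to the final flask. She should verify that this inhibits the untransformed host and omit the extra passages. PCR and sequencing across the cat promoter of the rejected batch will show whether it contains IS10 and the accompanying 9 bp duplication.

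The low dose has limited evidence behind it and can still admit insertions. Approve the replacement once a digest with enzymes that spare IS10 shows the correct insert and the 1.8 kb backbone, with no 3.1 kb band.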